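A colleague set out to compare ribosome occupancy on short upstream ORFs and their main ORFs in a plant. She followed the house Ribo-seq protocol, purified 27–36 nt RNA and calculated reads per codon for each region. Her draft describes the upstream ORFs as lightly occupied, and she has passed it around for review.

Most reviewers would first inspect periodicity and replicate agreement, but neither reveals footprints left in the gel. Ribosomes with vacant A-sites protect about 21–25 nt, even in cycloheximide. These fragments can concentrate near start codons, so her short ORFs are probably undercounted relative to the main ORFs, if only modestly. The draft should say so and state its size window. Because laboratories disagree on the pattern, she should test it by sequencing 20–38 nt, confirming that the short reads are periodic, and calculating each ratio with and without them.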